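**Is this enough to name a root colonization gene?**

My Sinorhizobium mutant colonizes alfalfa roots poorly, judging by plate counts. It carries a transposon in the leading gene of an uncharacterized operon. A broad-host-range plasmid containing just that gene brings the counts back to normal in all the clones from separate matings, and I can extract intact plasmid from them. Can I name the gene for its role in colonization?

**Best answer**

Naming it now could credit it with its neighbors' work. Your plasmid may also have recombined into the operon, reviving genes silenced by the transposon. Neither unanimous clones nor extractable plasmid excludes that. The evidence for this route is slim, so check directly.

In the cultures used for your assay, measure downstream RNA alongside wild-type, mutant and empty-vector controls. Test rescued clones for vector-chromosome junctions, and for transposon loss using primers outside the cloned segment. If downstream genes stay off, yours suffices for rescue. Otherwise, you have yet to identify the responsible gene.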